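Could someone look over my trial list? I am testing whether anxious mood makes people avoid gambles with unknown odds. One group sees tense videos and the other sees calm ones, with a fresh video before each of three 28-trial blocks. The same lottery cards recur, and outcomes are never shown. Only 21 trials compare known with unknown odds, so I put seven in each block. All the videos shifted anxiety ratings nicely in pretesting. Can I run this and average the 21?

That average could understate the initial effect by a third to a half. Later videos can renew the anxiety people report while its pull on their choices fades, so good ratings will not protect you.

Put all 21 trials in the block following the first video, fill its seven remaining slots with essential fillers, and move everything else later. Preregister the group difference in that block as your main test. The size of the decline rests on little evidence, so if you want to keep your even split, pilot it and check that the gap in choices holds across blocks.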